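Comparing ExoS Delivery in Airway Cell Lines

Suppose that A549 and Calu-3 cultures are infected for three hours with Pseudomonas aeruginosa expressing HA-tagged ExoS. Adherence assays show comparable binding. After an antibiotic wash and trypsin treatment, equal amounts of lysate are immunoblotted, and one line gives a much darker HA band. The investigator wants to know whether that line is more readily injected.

Calling the darker band greater injection would credit surface bacteria with protein that may have come from internalized ones. ExoS within those bacteria, or secreted by them, also escapes trypsin. Although P. aeruginosa is mainly extracellular, its uptake can vary severalfold between lines with equal binding, and cell-associated colony counts conceal the difference.

Prepare slides under the blot's conditions, adding a time point before rounding. Stain external bacteria, then fix, permeabilize, and stain all bacteria with a different fluorophore. Those bearing only the second label are internal. Score both classes in roughly 150 cells per condition over independent experiments, and compare their between-line ratios with the band ratio. Repeat for every strain or treatment, checking whether the bands converge when uptake does. A RalA mobility shift that is stronger in the fainter line is a further warning.

When the band follows internal counts, report greater cell-associated ExoS with greater internalization. This correlation does not exclude an injection difference as well. When uptake is similar or negligible, injection remains a reasonable explanation.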